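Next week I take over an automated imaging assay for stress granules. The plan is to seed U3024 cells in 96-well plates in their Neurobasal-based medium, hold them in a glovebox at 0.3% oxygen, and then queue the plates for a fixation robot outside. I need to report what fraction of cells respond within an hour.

The queue has to go. Granules can vanish within 15–30 minutes in air, as they do in U251 cells, so I'll fix each plate the moment its exposure ends.

The medium could also empty my images. Below 1% oxygen, U3024 cells form granules within an hour in pyruvate-free DMEM, but Neurobasal may stop them. If counts are low, I'll give fresh wells and normoxic controls about an hour in serum-free, pyruvate-free DMEM with high glucose and glutamine, then rerun the exposure before calling the cells unresponsive.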